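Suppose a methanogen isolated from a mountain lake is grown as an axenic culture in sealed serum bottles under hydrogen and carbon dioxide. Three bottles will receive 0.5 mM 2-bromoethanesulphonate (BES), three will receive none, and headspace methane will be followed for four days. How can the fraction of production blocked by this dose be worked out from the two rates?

Each measured rate equals methanogen production, plus other production, minus oxidation. Subtracting the treated rate from the control isolates inhibition only if the last two terms stay constant. That cannot be assumed in oxygenated mountain lake water, where 0.5 mM BES increases net production about one time in three, for unknown reasons.

This culture, however, is axenic and anoxic. With no other producers and no methane oxidisers, both terms drop out, leaving only the isolate's production. Calculate the blocked fraction in the ordinary way, as (control rate − BES rate) / control rate.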